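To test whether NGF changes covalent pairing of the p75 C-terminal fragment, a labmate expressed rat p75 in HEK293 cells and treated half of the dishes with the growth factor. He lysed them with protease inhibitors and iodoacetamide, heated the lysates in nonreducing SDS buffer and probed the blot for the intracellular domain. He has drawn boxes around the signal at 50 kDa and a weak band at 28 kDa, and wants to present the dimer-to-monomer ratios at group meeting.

Leaving out reductant is the usual way to protect a disulfide, but this fragment can then smear and lose monomer, probably through aggregation, even with iodoacetamide. His ratios may therefore be inflated. He should rerun every sample with 1% β-mercaptoethanol, rather than none or the standard 5%, keeping heating and time in buffer identical. That amount clears the smear while sparing the transmembrane Cys257-linked dimer. Because the figure rests on one laboratory's experience, he should first check one lysate at 0%, 1% and 5%, with empty lanes between them.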